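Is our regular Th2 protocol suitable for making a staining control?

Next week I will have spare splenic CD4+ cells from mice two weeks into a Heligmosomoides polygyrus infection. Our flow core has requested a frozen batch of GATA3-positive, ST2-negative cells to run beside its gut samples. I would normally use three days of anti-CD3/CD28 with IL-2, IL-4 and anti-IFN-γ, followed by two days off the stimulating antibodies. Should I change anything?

No, your protocol suits this job. Restimulating infection-primed cells is a problem when you want ST2+, tissue-resident-like Th2 cells, since anti-CD3/CD28 suppresses their development even if IL-33 is supplied. For that purpose you would use just IL-2 and IL-33. Your core has asked for ST2-negative cells, and ordinary polarization expands GATA3+ cells with almost no ST2. Run it as planned, confirm both markers on day five, and freeze the batch in aliquots. Check the staining on one thawed vial before handing it over.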